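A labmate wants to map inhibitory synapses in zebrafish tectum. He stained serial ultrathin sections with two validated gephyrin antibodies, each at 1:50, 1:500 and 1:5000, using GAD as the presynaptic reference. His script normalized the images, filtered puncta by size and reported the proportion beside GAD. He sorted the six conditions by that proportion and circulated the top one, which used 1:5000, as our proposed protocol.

Most people would start by sorting that column, trusting an overdiluted stain to sink into background. With this processing, however, synaptic and nonsynaptic puncta tend to vanish together. His winner could be finding half as many synapses as a stronger stain, or far fewer.

My review recommended two separate decisions. He should pick the antibody mainly by synaptic fraction, meaning detected synapses divided by gephyrin puncta, with density breaking ties. He should then pick a dilution that retains its density, meaning detected synapses divided by volume, and tolerate losses only for a much better fraction.

To obtain the counts, he should standardize each channel by its own mean and SD and apply the standard normal cumulative distribution. He should multiply those probabilities over 0.2 × 0.2 µm, require two adjacent 70 nm sections, and combine gephyrin with GAD within 0.6 µm. One visually checked cutoff, initially 0.9, should serve throughout.

This guidance rests on sparse mouse cortex data, so he should graph both measures against dilution to check it in fish.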